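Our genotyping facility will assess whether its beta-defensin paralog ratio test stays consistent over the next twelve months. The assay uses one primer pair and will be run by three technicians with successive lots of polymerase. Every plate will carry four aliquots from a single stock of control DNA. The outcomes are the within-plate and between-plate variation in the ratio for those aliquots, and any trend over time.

The analysis will use the single test as it stands. One primer pair becomes a liability when the aim is someone's exact copy number, because a primer-site variant can prevent a copy from amplifying and give a repeatable count that is one short. Here every measurement comes from the same DNA stock, and the outcome is variation. Any missed copy would be missed equally all year, so it could neither create drift nor conceal it.

We will retain the unrounded ratio for each aliquot, since rounding would erase small shifts. The first 20 plates will establish the baseline mean and standard deviation of the plate means. Later plate means will be plotted in date order, with warning limits at two standard deviations and action limits at three.

A one-way random-effects analysis of variance will separate within-plate from between-plate variation. We will also examine plate means by technician, polymerase lot and date.

No second assay is needed. Plates outside the action limits will be investigated and rerun with the same primer pair.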